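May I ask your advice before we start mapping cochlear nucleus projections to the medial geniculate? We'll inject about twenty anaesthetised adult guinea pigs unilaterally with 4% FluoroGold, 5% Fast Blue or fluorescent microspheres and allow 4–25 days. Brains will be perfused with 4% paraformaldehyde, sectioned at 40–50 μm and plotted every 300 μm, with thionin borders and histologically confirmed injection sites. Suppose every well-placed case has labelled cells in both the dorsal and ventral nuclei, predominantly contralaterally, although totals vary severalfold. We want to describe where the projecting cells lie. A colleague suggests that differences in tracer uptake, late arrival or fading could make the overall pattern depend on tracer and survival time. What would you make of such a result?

Let's ask what each step could do to the map. FluoroGold and Fast Blue diffuse and can enter damaged passing axons, so they might label cells projecting beyond our target. Microspheres stay close to the deposit, though, and we have confirmed sites and the same pattern with all three. Spread is therefore an unlikely explanation.

Next we have the losses. Four days may leave some cells faint, and long survival or illumination may dim others. Fixative adds background, thionin quenches fluorescence, and alcohols and clearing solvents can damage latex beads, so we plot before staining or take borders from adjacent sections. These effects can readily change totals. To create our pattern, however, they would have to erase cells selectively by side or subdivision, in the same way for chemically different tracers across 4–25 days. Both sides share the processing, and the differences in path length are small for days of transport. If late arrival or fading controlled the pattern, we would see it change between cases, and we don't.

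We can take the result as it stands: cells in both the dorsal and ventral cochlear nuclei project to the medial geniculate, predominantly contralaterally. Agreement across tracers and survival times strengthens that description, while the variable totals simply shouldn't be treated as absolute neuron numbers.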